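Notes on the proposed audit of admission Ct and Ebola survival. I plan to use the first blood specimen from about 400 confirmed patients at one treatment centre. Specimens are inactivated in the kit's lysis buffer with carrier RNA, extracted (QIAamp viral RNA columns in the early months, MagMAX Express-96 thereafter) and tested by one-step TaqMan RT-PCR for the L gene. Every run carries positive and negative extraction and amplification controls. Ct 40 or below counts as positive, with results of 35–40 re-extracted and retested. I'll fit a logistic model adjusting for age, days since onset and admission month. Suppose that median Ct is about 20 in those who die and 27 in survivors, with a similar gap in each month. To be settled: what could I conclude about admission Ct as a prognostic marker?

The extraction method changed partway through, and columns and magnetic beads can differ in RNA recovery and inhibitor carryover. A twofold difference in recovery would move Ct by about one cycle, whereas the observed gap is seven cycles, roughly a hundredfold in viral RNA. Any shift would also apply to deaths and survivors alike within a period. The gap is similar in every month, so it appears under both methods, and adjusting for month absorbs most of any offset. A small change in sensitivity would affect who is called positive only near Ct 40, far from either median. The switch therefore cannot explain the result.

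I could conclude that lower admission Ct, reflecting higher viral load, is strongly associated with death and is a useful prognostic marker at this centre. If the association holds in the model, it adds information beyond age, days since onset and admission month. I will report the adjusted odds ratio per cycle with its confidence interval, along with case fatality by Ct band for this assay.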